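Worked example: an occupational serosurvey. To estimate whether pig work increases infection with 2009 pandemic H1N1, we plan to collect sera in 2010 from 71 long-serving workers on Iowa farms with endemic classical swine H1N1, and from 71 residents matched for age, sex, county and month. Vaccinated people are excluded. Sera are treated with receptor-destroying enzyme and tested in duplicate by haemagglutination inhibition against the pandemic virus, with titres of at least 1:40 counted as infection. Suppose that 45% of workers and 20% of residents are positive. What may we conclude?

The haemagglutinin of the 2009 pandemic virus descends from the classical swine H1 lineage, to which these workers have been exposed for years. Antibodies raised against the farm viruses can therefore inhibit the pandemic virus, readily reaching 1:40 in someone it never infected. Receptor-destroying enzyme removes nonspecific inhibitors but leaves these antibodies intact, and neither matching nor excluding vaccinees balances an exposure concentrated in the workers.

The bias pushes in the direction observed and could be large enough to explain all of it. The gap is 32 versus 14 people, so cross-reaction in just 18 workers, about a quarter, would suffice.

We may conclude that workers more often have antibodies that react with the pandemic virus, but we cannot conclude that pig work increased pandemic infection. That would best be tested by showing seroconversion against stored pre-2009 sera, with the farms' swine strains titrated in parallel. Without stored sera, cross-absorption may help, although prospective sampling with strain-specific PCR would give a clearer answer.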